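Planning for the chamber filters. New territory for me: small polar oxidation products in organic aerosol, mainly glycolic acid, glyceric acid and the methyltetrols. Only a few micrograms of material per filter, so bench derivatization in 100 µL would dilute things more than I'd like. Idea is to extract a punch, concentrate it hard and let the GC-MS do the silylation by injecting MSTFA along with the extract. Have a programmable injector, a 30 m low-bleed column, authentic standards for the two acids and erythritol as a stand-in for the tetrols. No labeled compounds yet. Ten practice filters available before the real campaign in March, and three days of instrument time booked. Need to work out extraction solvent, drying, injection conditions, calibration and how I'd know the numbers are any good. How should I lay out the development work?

I'll develop injection silylation against a small-volume vial reaction, which is also my fallback. Derivatizing in 20 µL in an insert recovers much of the sensitivity, and the tetrols are the likeliest to react incompletely in the inlet.

Before the instrument days, I'll order labeled glycolic acid and a labeled polyol, and try to source a methyltetrol standard. My starting conditions will be these:

- I'll add internal standards to the punch, sonicate twice in 1 mL of methanol for ten minutes, and filter through PTFE.
- I'll evaporate under gentle nitrogen just to dryness, since methanol and water consume MSTFA but overdrying loses glycolic acid, then redissolve in 20 µL of dry pyridine.
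- I'll layer 1 µL of extract with 2 µL of MSTFA into a deactivated wool liner, ramping from 70 to 280 °C at about 2 °C/s and staying splitless for two minutes. The oven will run from 60 to 300 °C at 10 °C/min.

Day one is for standards. I'll get spectra and SIM ions from vials heated with MSTFA and pyridine at 70 °C for an hour, then vary inlet temperature, ramp rate, reagent volume and splitless time against that reference, comparing absolute areas. MSTFA boils near 130 °C, so a cool start and slow ramp may keep it in the liner long enough to react. That doesn't hold on every system, and these less volatile analytes may need more heat, so I'll also try a hotter start and a faster ramp.

Day two covers calibration, roughly 0.05 to 10 ng/µL, plus recovery from spiked blank filters and two practice filters. Blanks matter especially for glycolic acid, a common contaminant.

On day three, I'll use five filters for paired punches comparing both routes, standard additions and repeat injections, keeping three in reserve. I want recoveries of 70 to 120%, RSDs below 15%, agreement between routes within 20%, and clean reagent injections after the top standard. Partly silylated tetrols or drifting response would send me to the inserts.

Without an authentic standard, I'll report the tetrols as erythritol equivalents, remembering that their usual ion is m/z 219 against erythritol's 217, so the responses aren't interchangeable. If the chamber uses sulfate seed, organosulfates can also decompose and inflate the tetrols, so I'll freeze spare punches for LC-MS.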